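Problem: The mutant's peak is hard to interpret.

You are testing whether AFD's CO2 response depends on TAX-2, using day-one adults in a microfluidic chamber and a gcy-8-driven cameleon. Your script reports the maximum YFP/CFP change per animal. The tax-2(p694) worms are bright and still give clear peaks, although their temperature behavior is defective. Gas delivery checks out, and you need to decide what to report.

**Likely cause:** This promoter allele may not behave as a null in AFD. It amplifies the late rise, which the true null tax-2(ot25) lacks. Both appear to lose the dip, and neither abolishes all activity. A maximum obscures these distinctions because the removal spike is normally three to four times the rise.

**Fix the strains:** Introduce the same cameleon into ot25, sequence both alleles, and image them in parallel. Reduced gcy-8 activity makes null homozygotes faint, so avoid picking by brightness. Extend their exposure and that of their wild-type controls.

**Fix the script:** Report (later ratio − earlier ratio)/earlier ratio for each phase. For the dip, compare 10–30 seconds after onset with 30–10 seconds before. For the rise, compare the pulse's closing 30 seconds with the 30 preceding onset. For the spike, compare 8–16 seconds after removal with 16–8 before.

**Before reporting:** Make sure noise could not conceal a normal phase. State that the reason the alleles differ remains unknown. Restoring TAX-2 specifically in AFD would help investigate it.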